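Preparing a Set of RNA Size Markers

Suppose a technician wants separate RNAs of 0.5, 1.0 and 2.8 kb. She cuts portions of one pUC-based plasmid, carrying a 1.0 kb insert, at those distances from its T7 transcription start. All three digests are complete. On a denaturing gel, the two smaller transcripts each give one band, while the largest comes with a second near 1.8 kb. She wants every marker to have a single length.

This pattern arises when only the longest template carries the polymerase into the pUC replication origin. Although not annotated as a terminator, the origin can halt roughly half of passing T7 polymerases, however complete the digest.

Measure along the direction of transcription to the origin's near edge, and end every template before it. For longer markers, clone in enough extra DNA to cover the shortfall, or choose an origin-free template. The stop has been examined in few settings, and new DNA may introduce others, so check each marker on a denaturing gel.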